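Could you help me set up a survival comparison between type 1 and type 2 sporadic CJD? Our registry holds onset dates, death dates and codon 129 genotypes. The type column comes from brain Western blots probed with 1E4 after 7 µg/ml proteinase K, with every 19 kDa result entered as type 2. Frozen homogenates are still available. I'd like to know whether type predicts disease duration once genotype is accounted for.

After such light digestion, 1E4 can detect a 19 kDa band from type 1 or protease-sensitive abnormal PrP as well as type 2. Your survival groups may therefore be mislabeled, so retype before modeling.

Titrate proteinase K from 0 to 100 µg/ml. Classify by the band remaining beyond 25, usually at 50–100, where type 1 controls give 21 kDa, type 2 controls give 19 kDa and non-CJD controls give nothing. Then compare survival by confirmed type, adjusting for genotype. Evidence for this error is limited, and comparing old and new labels will show whether it affected you.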